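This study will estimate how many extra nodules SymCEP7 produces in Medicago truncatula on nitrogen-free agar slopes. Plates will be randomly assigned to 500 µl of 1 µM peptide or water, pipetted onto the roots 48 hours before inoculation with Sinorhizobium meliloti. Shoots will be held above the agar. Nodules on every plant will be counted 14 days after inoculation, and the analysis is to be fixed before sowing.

The peptide is applied only to roots, with a two-day lead, so 1 µM is the appropriate promoting dose. That concentration reduces nodulation when placed on cotyledon petioles, which show no detectable response to 100 nM and need 10 pM to 10 nM by the time of inoculation. No plants here are dosed that way, and the design stands.

We will average the counts within each plate and compare treatments with a two-sample t-test. We will report the peptide-minus-water difference, with its 95% confidence interval, as the effect of root-applied SymCEP7.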